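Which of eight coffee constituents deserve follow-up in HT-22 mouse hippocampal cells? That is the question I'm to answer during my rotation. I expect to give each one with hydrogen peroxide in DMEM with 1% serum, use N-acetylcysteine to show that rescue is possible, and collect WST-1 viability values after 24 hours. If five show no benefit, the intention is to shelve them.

Shelving them would assume that a negative holds across media. For carnosic acid in differentiated SH-SY5Y cells, it doesn't: peroxide protection is clear in Neurobasal/B27 and undetected in low-serum DMEM, where injury is milder, while N-acetylcysteine works regardless. Should HT-22 share that behaviour, my control would pass while I shelved something useful.

I'll therefore set up DMEM and serum-free Neurobasal-A with 0.4% antioxidant-free B27 a day ahead, and find peroxide doses that harm HT-22 equally in each. I'll test the negatives at those doses, with solvent, constituent-only and cell-free wells, recording WST-1 and the membrane damage marker LDH. My score will be the percentage of peroxide damage prevented within each medium, with its confidence interval.

My benchmate asks, "Are you sure Neurobasal will bring out anything you've missed?"

No, I'm not. I'm borrowing from a different line and compound, and even there the advantage might simply come from heavier injury. That is why I'm comparing before I switch anything. I'll run both media and follow up whatever protects in either.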